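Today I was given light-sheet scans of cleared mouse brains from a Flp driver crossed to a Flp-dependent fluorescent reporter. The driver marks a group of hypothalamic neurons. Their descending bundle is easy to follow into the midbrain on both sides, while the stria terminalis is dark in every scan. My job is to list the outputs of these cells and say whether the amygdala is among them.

Clearing and Flp leave the weakness of a reporter cross intact. Packed axons can glow while scattered ones stay invisible, so the descending bundle cannot vouch for the dark tract. I will request injections of a strong Flp-dependent AAV carrying a membrane-bound label in another color, on one side only, with some large injections. After three to four weeks, I will confirm that infected cells are reporter-positive and confined to that group and side, then search the amygdala itself as well as the routes to it. Until then, my entry reads "not detected, projection not excluded."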